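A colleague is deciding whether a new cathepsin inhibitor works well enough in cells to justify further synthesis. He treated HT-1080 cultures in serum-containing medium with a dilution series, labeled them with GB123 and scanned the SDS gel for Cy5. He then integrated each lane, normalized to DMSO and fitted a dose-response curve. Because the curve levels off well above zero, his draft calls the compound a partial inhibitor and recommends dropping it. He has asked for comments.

The recommendation is premature, because the plateau may be albumin. GB123 labels this serum protein without using its warhead, and the fluorescence persists on denaturing gels near 66 kDa. A cathepsin inhibitor should leave it in place. If cathepsins contribute C and albumin contributes A, even complete inhibition leaves A/(A + C) of the starting lane total.

He should reopen the full scan, then repeat with the inactive amide GB125 and a reference well pretreated for one hour with 50 µM JPM-OEt. GB125 should produce the same strong upper band, which would not imply contamination. Quenched GB119 should produce only a weak one, but it may miss cathepsin B.

He should select bands, at roughly 24–35 kDa, that JPM-OEt suppresses and GB125 does not label. For each, he should subtract local background, calculate inhibition as 1 − (treated/DMSO), and refit. Only a plateau in those bands would support partial inhibition.

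The albumin evidence is qualitative and supplies no correction factor, so he must measure its contribution on his own gel.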